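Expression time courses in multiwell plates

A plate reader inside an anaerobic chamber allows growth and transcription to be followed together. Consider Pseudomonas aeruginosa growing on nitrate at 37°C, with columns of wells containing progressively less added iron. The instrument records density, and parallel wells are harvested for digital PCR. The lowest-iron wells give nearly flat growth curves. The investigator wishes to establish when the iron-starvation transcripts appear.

An iron dilution series may never reveal that moment. Nitrate-respiring cells deprived of iron can stop dividing with PrrF and pvdS near baseline, so a flat curve is no evidence of induction. Both transcripts rise strongly, and growth continues, when calprotectin sequesters Fe(II) in replete medium.

Fill every well with medium containing 5 µM Fe(II), 10 mM nitrate, 6 µM zinc, 0.3 µM manganese, 0.1 µM copper, and 0.1 µM nickel. Tight sequestration also requires 1 mM calcium. Replace the iron series with 0, 10, and 20 µM calprotectin heterodimer, equalizing buffer volumes. Seed metal-replete cells at OD600 0.05 and sample at intervals, including 8 hours. Adopt the lowest concentration giving PrrF induction and rising viable counts, with feoB and phuR as corroboration. This pilot is necessary because findings vary among laboratories.

Oxygen entry through plastic should matter less in a chamber, but confirm elevated nirS or hemN against aerobic cells. Calprotectin also withholds zinc, manganese, and nickel, so measure znuA and mntH2 before assigning changes to iron.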